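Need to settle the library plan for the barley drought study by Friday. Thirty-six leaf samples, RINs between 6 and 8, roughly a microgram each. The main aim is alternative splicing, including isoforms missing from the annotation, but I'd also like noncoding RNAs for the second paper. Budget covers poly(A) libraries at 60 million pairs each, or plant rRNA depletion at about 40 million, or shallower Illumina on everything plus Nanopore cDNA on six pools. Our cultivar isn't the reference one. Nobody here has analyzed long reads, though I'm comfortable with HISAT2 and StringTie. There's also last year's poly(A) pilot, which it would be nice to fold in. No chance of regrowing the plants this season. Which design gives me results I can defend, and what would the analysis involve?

I'd choose shallower Illumina plus Nanopore, provided you keep about 40 million 150-base pairs per sample. Long reads support novel isoforms, while replicated short reads supply the statistics. Below about 30 million, take deep poly(A) and validate by RT-PCR. Depletion only wins if nonpolyadenylated RNAs are essential, since many lncRNAs are polyadenylated.

Pool your best RNA by condition, as degradation truncates long reads. Align with minimap2 and HISAT2, using your cultivar's assembly if available, otherwise Morex V3. Filter the short-read alignments with EASTR, since HISAT2 can invent introns between nearby repeat copies, and check that real tandem genes aren't lost. Assemble with StringTie --mix, keeping the learning curve short, merge with BaRTv2 mapped to that genome, and filter with SQANTI3, requiring short-read junction support. Check for cultivar variants near novel splice sites.

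Quantify with Salmon, test with SUPPA2, and screen lncRNAs with CPC2. Analyze the pilot separately as supporting evidence.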